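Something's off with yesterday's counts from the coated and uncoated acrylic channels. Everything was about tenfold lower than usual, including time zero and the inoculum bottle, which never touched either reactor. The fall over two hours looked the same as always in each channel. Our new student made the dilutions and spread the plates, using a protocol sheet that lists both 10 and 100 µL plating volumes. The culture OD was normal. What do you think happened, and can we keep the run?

Most likely the student plated 10 µL and the counts were calculated as though it were 100 µL. That gives exactly a tenfold drop in everything. The low inoculum count clears the reactors, and the normal OD suggests the culture grew as usual. You can very probably keep the run.

Ask the student to show you which pipette they used and how they set it, and make clear that the ambiguous sheet is the problem. Look at the plates too, since 10 µL is hard to spread and often leaves colonies bunched near the middle. If the volume was right, the next candidate is an extra or mislabelled tenfold dilution, so go through the tubes and labels together. After that, check how the culture was diluted into the inoculum bottle, because an error there would mean you really did start with fewer cells.

If the bottle has been refrigerated, replate it today at both volumes using your own dilutions. A normal count points to yesterday's plating or dilution series, while a count that is still tenfold low suggests a weak inoculum, though storage losses make that less conclusive.

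A constant factor cancels when you divide each count by its time-zero value, so your log reductions and the comparison between channels stand. Just check that the late plates have enough colonies, ideally about 30 or more. Treat sparse ones as imprecise and report blanks as below detection, remembering that plating 10 µL raises that limit tenfold.

If the volume is confirmed, recalculate and note the correction. If you can't establish what happened, keep the normalised curves and flag the absolute counts rather than multiplying them by ten. I'd only repeat the run if the key endpoints are uncountable, or if the inoculum really was low and you need matched starting densities. Before the next one, put a single volume on the sheet and add a column for the volume actually plated.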